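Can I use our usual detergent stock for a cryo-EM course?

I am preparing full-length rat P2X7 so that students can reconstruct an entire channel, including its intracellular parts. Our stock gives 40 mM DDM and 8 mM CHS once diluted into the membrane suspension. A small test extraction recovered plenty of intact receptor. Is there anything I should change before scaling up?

The standard extraction in 40 mM DDM and 8 mM cholesteryl hemisuccinate (CHS) has a weakness when it is applied to human P2X7. It supplies too little sterol, so the cytoplasmic domains can drop out of an otherwise good map, and about 17 mM CHS is used instead. Your receptor is from rat, however, and the standard mixture supports complete maps of that ortholog. Scale up with the stock you have, and let the students classify and refine the particles in the ordinary way.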